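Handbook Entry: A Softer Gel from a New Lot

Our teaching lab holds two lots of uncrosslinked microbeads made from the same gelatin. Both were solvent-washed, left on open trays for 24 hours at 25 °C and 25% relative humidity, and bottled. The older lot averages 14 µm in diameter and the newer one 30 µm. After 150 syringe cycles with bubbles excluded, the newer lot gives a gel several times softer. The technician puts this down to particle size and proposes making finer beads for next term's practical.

The technician's reading is sound, and the work can proceed as proposed.

1. Read the preparation record. A weak gel can reflect delayed hydration when beads have been dried under high vacuum and are sheared as soon as they meet water. Both of these lots dried on open trays under the same suitable conditions, so that cause is absent. There is no reason to change the drying or introduce a soak.

2. Confirm the diameters under the microscope. Size is the recorded difference between the lots, and beads a little over twice as wide can give a gel several times softer. The shortfall is therefore about what one would expect.

3. Make a replacement lot close to 14 µm. Use the same gelatin, washes and tray conditions, and bottle it once its mass is steady. Changing only the diameter keeps the outcome easy to interpret.

4. Weigh 400 mg into a syringe and draw 1.6 mL of water into its partner. Prepare three such pairs from the replacement and three from the older lot, so that ordinary scatter can be told apart from a real difference.

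5. Expel the air before coupling the syringes. Trapped air can stiffen the product enough to hide the effect of size altogether.

6. Give every sample 150 cycles at one cycle per second and 25 °C. The modulus climbs steeply with mixing, so a miscount would spoil the comparison.

7. Transfer each gel straight to parallel plates and read its storage modulus at 25 °C, 1 Hz and 0.5% strain. Fixed timing and settings make the readings comparable.

8. Release the replacement for the practical if it agrees with the older lot within the usual scatter. Write the mean diameter on the bottle, so that whoever makes the next lot has a size to aim for.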